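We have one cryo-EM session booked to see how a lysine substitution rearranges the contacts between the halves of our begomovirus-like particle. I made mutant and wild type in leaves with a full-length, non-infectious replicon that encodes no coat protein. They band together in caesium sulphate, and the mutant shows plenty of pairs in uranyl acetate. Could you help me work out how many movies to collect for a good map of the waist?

First establish that the mutant has a fused waist to map. With full-length DNA, a protein that cannot make this interface may still give many doubles, which are two separate isometric shells lying together. They band like wild type, so a budget based on all pairs could spend your session on the wrong particle.

1. Code your existing images, provided both preparations were handled identically, and learn the junction's appearance from wild type.

2. Assign pairs with a straight, full-width dividing line to G, and pairs with two rounded outlines and no such line to D. Count singles as I and list uncertain objects separately.

3. Calculate f = G/(G + D + I) and G/(G + D). This scoring is unvalidated, so check doubtful calls by comparing class averages with a known geminate structure.

4. Estimate movies as the geminates needed divided by the product of f and usable particles per movie. Revise this after screening in ice.

If only wild type shows geminates, postpone the waist map. The substitution then appears to allow shells while disrupting their fusion.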